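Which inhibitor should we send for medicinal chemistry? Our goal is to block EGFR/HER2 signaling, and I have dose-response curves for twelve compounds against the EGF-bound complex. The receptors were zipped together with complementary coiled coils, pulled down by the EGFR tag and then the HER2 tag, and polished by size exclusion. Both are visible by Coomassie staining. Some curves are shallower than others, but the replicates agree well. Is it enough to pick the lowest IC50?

Best answer: That could select your best inhibitor of EGFR homodimers. They form readily with EGF, and your workflow can leave them as roughly half the dimers. If they are the faster species, they could supply most of your signal. Shallow curves alone cannot diagnose this.

First, measure the molar ratio R of EGFR to HER2 in the screening batch by quantitative mass spectrometry. Assuming just those two dimers, your heterodimer fraction is f = 2/(R + 1).

Then titrate each compound against EGFR homodimers, matching ATP, EGF and detergent. At every dose, including zero, calculate k_het = [k_mix − (1 − f) × k_homo]/f. Use rates per dimer, since percent inhibition hides differences in speed. Refit the corrected curves, carry through the uncertainty in f, and rank those IC50 values.

The subtraction assumes independent activities and is untested for this pair. Confirm your leaders using EGFR whose dimerization arm (precursor residues 266–281) is replaced by a flexible linker, which disrupts self-pairing but retains HER2 binding and phosphorylation. Its behavior during purification is not established, so determine R for that batch too.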